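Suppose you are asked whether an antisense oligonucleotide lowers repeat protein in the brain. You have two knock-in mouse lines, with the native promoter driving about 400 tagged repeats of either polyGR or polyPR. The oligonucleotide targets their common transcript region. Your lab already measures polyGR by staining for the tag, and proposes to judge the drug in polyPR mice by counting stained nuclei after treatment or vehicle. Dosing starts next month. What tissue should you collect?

Hundreds of PR repeats under a native promoter should catch your eye. Unlike short, overexpressed polyPR, this protein may give no stain at all, however good your polyGR slides look. Then your vehicle group scores at background, and even a perfect drug shows no effect. An anti-PR antibody can fail too, because it also needs enough accessible epitope in fixed tissue.

So freeze unfixed brain, and establish your baseline before dosing. Measure transcripts between a shared upstream exon junction and the tag, using 2^(−ΔΔCt) against a housekeeping gene and the polyGR line. For protein, homogenize in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. Put the supernatant through a PR sandwich immunoassay, with wild type for background and polyGR for specificity.

That assay is your endpoint. With equal protein input in its linear range, knockdown equals 1 − (treated − background)/(vehicle − background).

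The evidence on staining is thin, so try both antibodies on untreated mice. But never read a blank slide as clearance.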